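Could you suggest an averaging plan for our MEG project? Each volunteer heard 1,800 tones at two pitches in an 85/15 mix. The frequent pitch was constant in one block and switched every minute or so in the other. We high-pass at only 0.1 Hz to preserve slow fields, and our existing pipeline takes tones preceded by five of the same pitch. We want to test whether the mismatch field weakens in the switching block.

Lower the requirement to two identical predecessors. In both blocks, count any change after two or more matching tones as a deviant, and use each run's third tone as the standard.

Your pipeline would leave about 60 deviants per block. With slow noise retained, that can show the mismatch field clearly yet miss the smaller, noisier difference between blocks. Two leaves about 115, cutting measurement error by almost 30%.

Register two as primary and five as secondary. The supporting evidence is limited and comes from EEG, so compare their estimates and confidence intervals.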